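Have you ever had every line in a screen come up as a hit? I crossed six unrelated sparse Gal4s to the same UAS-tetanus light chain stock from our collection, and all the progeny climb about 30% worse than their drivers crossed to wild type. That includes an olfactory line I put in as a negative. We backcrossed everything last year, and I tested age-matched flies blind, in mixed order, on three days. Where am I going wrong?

When even the negative scores, suspect the shared parent. The control missing from your description is UAS-tetanus light chain crossed to wild type. Every impaired group carries that insertion and none of the comparison groups does, so blinding and mixed order couldn't have caught it.

The likeliest cause is leaky toxin expression without Gal4, since a little can impair transmission. Next is an effect of the insertion site or a linked variant, which backcrossing can leave behind. Drift or contamination since last year comes third.

Cross the UAS stock to your backcrossing strain, keeping the same parental direction, and test those progeny alongside wild type, a driver control and two experimental genotypes, including the olfactory line. About ten vials of ten flies each over three days is reasonable. If UAS alone is also down 30%, you have your explanation, and no evidence yet of a driver-specific effect. From then on, a hit must differ from both parental controls.

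If the deficit is too large to work around, use another toxin insertion or Kir2.1, testing each alone first. Gal80 won't fix Gal4-independent leak, and inactive toxin at a different site won't separate leak from position.

Should UAS alone climb normally, check the drivers for shared nerve cord expression, which brain images would miss.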